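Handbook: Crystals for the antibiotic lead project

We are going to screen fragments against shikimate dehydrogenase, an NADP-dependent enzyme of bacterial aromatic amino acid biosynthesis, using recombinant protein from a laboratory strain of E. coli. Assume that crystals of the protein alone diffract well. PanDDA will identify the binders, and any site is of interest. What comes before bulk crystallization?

1. Compare density and B-factors near the NADP site in a few apo crystals and co-crystals. Even with good diffraction, an empty cofactor site can leave loops disordered and swamp PanDDA with false events.
2. Pilot apo crystals if their loops are consistently ordered, since the pocket then stays available.
3. Try another construct or crystal form if both are disordered, since NADP is not enough.
4. Co-crystallize with NADP if it orders the loops or you cannot compare, because readable maps outweigh one pocket.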